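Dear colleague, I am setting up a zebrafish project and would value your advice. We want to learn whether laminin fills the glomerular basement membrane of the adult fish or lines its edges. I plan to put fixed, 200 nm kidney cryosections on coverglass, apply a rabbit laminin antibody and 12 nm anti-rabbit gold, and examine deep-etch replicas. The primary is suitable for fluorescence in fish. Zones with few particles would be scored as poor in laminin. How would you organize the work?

Begin by comparing two detection methods on adjacent sections. In mouse kidney cryosections, rabbit antibody against agrin's C-terminus gives very little glomerular basement membrane labeling with a 12 nm gold secondary, despite clear fluorescence. An unconjugated antibody placed between primary and gold brings out agrin's two layers. Your laminin need not behave like that, but if it does, you would score laminin-rich zones as empty.

1. Block in 2% IgG-free bovine serum albumin. Leave out goat serum, which anti-goat gold would bind.
2. Give one set your primary and anti-rabbit gold.
3. Give another the primary, unconjugated goat anti-rabbit IgG, and 12 nm anti-goat gold, washing between reagents. Start this bridge at your fluorescent secondary's concentration for two to three hours.
4. Run both without primary too, and count particles per micrometer of membrane.

Should neither exceed background, test both conjugates on an exposed antigen and replace any that fail. Keep your original method if it gives a clear pattern above its control, and adopt the bridge if only the bridged sections do.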